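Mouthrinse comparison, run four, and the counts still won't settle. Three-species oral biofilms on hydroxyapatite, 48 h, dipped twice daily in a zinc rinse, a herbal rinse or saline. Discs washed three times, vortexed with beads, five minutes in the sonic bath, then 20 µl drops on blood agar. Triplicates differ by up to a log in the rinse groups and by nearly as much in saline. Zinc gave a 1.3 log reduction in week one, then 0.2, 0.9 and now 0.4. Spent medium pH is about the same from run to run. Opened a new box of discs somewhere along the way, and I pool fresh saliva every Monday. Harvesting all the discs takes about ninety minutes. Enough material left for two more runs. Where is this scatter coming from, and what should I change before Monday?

My best bet is the harvest, since saline triplicates scatter too and steady pH suggests broadly similar growth. With that much noise, all four zinc results could reflect one reduction of about 0.7 log.

In order of suspicion:

- Removal and dispersal may be uneven, because sonic baths have dead spots and clumps plate as single colonies. Degas the bath, map it with foil, fix tube position and water level, and vortex for 60 seconds before and after.
- Ninety minutes allows anaerobes to die and residual rinse to act. Process small batches containing every group, hold in reduced diluent, and plate promptly.
- Washing can slough biofilm, so use three gentle, timed dips.
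- Drops add counting noise. Change tips between dilutions and average five drops.
- Saliva and disc lots mainly explain differences between runs. Use one frozen pool and one box.

Before Monday, harvest a few spare untreated biofilms. Stain the stripped discs with crystal violet beside a blank, check suspensions microscopically, and plate duplicate dilution series immediately and after ninety minutes. Residue or clumps implicate dispersal, falling counts implicate delay, and disagreeing duplicates implicate pipetting. If clumps persist, try brief probe sonication on ice.

Hold both remaining runs until saline replicates agree within about 0.3 log. Failing that, drop the herbal arm and put its discs into zinc and saline.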